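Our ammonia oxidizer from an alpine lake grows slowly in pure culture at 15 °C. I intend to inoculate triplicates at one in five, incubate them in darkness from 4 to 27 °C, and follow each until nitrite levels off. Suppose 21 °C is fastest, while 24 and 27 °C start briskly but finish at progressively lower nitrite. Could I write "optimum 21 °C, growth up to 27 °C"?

Both claims describe what a lineage can keep doing, but your evidence would come from cells only just removed from favourable conditions. Such cells can remain active for a while beyond their lasting limits, probably because damage needs time and divisions to accumulate.

Your bottles allow only about two or three doublings. The lower plateaus at 24 and 27 °C would indicate inhibition, however brisk the start, and even 21 °C might be declining too gradually to notice. Both published figures could be too high.

The temperature that first looks best for a cold-adapted ammonia oxidizer may be one it can't sustain, with rates still falling in the third passage. Transfer the 21 °C cultures, their neighbours and a 15 °C control through at least three passages, matching dilution and nitrite at every transfer. Leave about a year for the coldest bottles, and count cells before claiming growth at either extreme. Describe short-lived nitrite production as transient activity, and keep the word "optimum" for the fastest temperature where rate and final nitrite hold up.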